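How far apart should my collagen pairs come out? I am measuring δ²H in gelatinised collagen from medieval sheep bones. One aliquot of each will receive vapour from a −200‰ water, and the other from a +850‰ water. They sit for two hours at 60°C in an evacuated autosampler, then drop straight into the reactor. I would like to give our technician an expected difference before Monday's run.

Best answer: Expect about 60–65‰. Under these online conditions, only about 6% of collagen hydrogen exchanges, with a range of roughly 5–10%. Your waters are 1050‰ apart, and 0.06 × 1050 is 63‰.

The familiar 17–25% would predict about 180–260‰ and make a good run look broken. Those figures come mostly from offline equilibration, where re-adsorbed moisture may inflate the apparent exchange. Even halving them for your mild temperature overshoots the typical result.

Have your technician calculate the exchangeable fraction for every bone:

f = (δheavy aliquot − δlight aliquot) / (α × 1050)

Here α is the fractionation factor between exchangeable hydrogen and water. State your choice, although using 1.08 instead of 1 moves f by only about half a percentage point. Then calculate δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f), where δexchangeable = α(δwater + 1000) − 1000.

If the standards behave, 5–6% is no reason to hunt for leaks. Results from different labs are mixed, though, so check this expectation on your first few pairs.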